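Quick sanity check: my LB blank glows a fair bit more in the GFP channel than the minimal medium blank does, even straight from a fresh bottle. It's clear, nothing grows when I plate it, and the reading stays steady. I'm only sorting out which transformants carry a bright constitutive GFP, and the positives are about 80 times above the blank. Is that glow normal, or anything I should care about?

That glow is normal. The yeast extract in LB contains flavins and other compounds that fluoresce in the GFP channel, and minimal medium has far less of them. With positives 80 times above the blank, it won't affect your sorting.

Just subtract an LB blank from the same batch, keep the gain fixed and pick your bright clones. A well of the untransformed parent makes a handy negative, and dividing by OD helps if you want to rank them. If you later need to measure a dim reporter, resuspend the cells in PBS or grow them in minimal medium.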